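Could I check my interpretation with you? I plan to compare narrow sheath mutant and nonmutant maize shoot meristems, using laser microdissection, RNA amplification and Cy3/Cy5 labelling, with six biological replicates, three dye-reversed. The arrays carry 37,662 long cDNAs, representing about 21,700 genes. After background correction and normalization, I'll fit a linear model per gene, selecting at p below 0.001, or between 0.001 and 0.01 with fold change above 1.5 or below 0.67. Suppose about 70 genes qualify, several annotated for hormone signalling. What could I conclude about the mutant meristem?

The meaning of 70 genes depends on how many would qualify if the genotypes were identical. At p below 0.001, testing 21,700 genes gives about 22 by chance, or about 38 hits if all 37,662 spots are tested separately. The band between 0.001 and 0.01 adds roughly 195 to 340 chance results before the fold-change filter. That filter will remove many, but amplified RNA from microdissected tissue is noisy, and chance hits tend to have inflated fold changes. If only a tenth survived, another 20 to 35 would enter the list.

A rough expectation is therefore 40 to 70 false hits, or fewer if many spots are discarded as unexpressed or the variances are small. False positives would have to number only a handful for the list to be taken at face value. Here they could plausibly make up a third to nearly all of it.

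Cross-hybridization is a smaller concern. Long cDNAs can bind related transcripts, and maize has many duplicated genes, so a real difference could be assigned to the wrong family member. This affects gene identity more than the existence of a difference.

The hormone annotations add little by themselves. If a few percent of arrayed genes carry such labels, a random set of 70 would contain two or three, and several could also reflect related probes detecting one transcript.

The result would support a list of candidates, probably containing some real differences, but would not establish that 70 genes are misregulated or that hormone signalling is altered in the mutant meristem. The next step is to estimate the false discovery rate, for example by permuting genotype labels within the dye design and applying the whole selection rule, and to test hormone enrichment against the expressed genes on the array. The strongest candidates then need gene-specific quantitative RT-PCR or in situ hybridization on independent seedlings before supporting any claim about mechanism.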